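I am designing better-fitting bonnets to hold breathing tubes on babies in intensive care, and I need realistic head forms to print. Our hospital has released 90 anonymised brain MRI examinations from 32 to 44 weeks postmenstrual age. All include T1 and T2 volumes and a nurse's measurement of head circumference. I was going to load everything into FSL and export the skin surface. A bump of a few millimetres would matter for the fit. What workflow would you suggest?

Make the forms by automatically thresholding the T1 volumes, and leave T2 out unless it proves useful on your scans. FSL's scalp tool, Betsurf, accepts both, but in newborns the second image can nearly double the average error and more than double the 95th percentile. The penalty extends across your age range. Weak scalp contrast on T2 may draw the fit off the true edge, although that explanation is unconfirmed.

1. Inspect every examination, rejecting any with missing scalp or with an outline altered by swelling or motion. Brain scans are often tightly framed, so cropping could cost you about half.
2. Split the T1 voxels at each possible intensity and compute w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions below and above the split, and m0 and m1 are their mean intensities. Use the split with the largest value.
3. Fill the resulting mask in all three planes to make a solid head, then extract a shell one voxel thick.
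4. Produce a second surface with Betsurf using only T1. It should be about as good on average, but may stray by around a centimetre in places, enough to spoil a form.
5. Trace the scalp manually in about three babies at each of four ages. Ask colleagues to repeat two, so you know how closely people agree.
6. Measure nearest-boundary distances from tracing to automatic surface and back again. Plot each baby's mean, 95th percentile and maximum against age.
7. Where means are close, select the method with the smallest extremes.
8. Compare all model circumferences with the nurses' values before printing. A correlation around 0.9 is attainable, but check for offset too, because uniformly undersized forms would still correlate well.

These error sizes rest on little data, and tracing on T1 may flatter T1-based methods. Thresholding can also miss locally by a few millimetres, so inspect the regions where your straps will sit.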